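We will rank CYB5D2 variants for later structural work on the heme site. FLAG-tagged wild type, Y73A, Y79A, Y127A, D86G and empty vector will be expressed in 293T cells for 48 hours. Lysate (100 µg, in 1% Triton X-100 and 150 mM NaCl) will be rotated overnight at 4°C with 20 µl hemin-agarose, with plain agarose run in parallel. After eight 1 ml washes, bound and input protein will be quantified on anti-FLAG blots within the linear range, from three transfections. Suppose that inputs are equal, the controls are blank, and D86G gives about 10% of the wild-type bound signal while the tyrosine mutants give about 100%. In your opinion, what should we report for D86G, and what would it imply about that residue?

Because the pull-down uses crude lysate, CYB5D2 could in principle reach the beads through another heme-binding protein. That would require an endogenous partner abundant enough to carry overexpressed CYB5D2, an association that survives Triton and eight washes, and a contact that happens to depend on Asp86. CYB5D2 has its own cytochrome b5-like heme-binding domain, and the mutation lies within it, so direct binding is much the simpler explanation. Bridging is too unlikely to alter the ranking.

The controls support a straightforward reading. Equal inputs exclude poor expression, blank plain agarose excludes sticking to the matrix, and the empty vector establishes the identity of the band. The tyrosine mutants also show that the domain tolerates other substitutions.

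Report that D86G retains about 10% of wild-type hemin-agarose binding, a roughly 90% reduction, giving the input-normalized mean and spread from the three transfections. This is a measure of recovery after washing and should not be converted into a tenfold change in Kd. Y73A, Y79A and Y127A rank with wild type, so none of those tyrosines is individually required in this assay.

The result implies that Asp86 is important for heme binding, either by contributing to the pocket or by maintaining its shape. It does not identify the residue as an iron ligand. D86G should be the first variant taken into structural work alongside wild type, where its precise role can be resolved.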